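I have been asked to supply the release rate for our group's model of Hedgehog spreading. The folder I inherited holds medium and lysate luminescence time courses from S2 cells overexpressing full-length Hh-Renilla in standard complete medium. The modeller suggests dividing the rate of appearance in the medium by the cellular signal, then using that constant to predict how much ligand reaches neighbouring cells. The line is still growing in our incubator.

These lysate counts come from both mature Hh and precursor awaiting cleavage with cholesterol. S2 cells cannot make sterols, and serum may provide too little, so I could be building a nutritional shortage into our release constant. I will repeat the time course with and without 1× water-dispersible cholesterol, supplied for five days beforehand and during induction. More cleavage and release, with no rise for an HhN control, would indicate a shortage. I will then fit the supplemented data, estimating mature cellular signal as lysate counts times the processed fraction on a blot.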